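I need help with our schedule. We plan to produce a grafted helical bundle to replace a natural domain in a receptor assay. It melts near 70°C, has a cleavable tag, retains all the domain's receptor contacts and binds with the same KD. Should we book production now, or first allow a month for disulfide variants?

A well-folded design can look finished too early, because visible progress may conceal an unmet requirement. Hormone-deficient fly larvae given cholesterol similarly manage one moult and then stall. In a stable bundle, the motif may be poorly positioned, which is probably why joining the far ends of its helices can improve affinity over tenfold and beat nearby crosslinks.

That mistake requires folding to be standing in for binding that falls short. Your protein already matches the natural domain's KD, so the final function is established. Less gain is expected from crosslinking such a parent, and a replacement needs none. Book production of the present construct, with your ordinary batch checks.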